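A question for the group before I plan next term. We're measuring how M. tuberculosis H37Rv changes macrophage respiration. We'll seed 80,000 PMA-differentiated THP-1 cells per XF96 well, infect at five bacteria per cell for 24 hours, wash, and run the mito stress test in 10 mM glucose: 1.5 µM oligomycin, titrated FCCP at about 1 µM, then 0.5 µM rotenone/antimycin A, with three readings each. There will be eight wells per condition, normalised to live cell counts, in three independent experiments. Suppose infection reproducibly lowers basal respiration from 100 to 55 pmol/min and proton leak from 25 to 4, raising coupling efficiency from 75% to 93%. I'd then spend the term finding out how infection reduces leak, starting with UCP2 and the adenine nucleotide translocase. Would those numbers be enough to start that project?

Leak is the rate after oligomycin minus the rate after rotenone and antimycin A, so a value of 4 pmol/min depends heavily on that final baseline. Errors in live cell counts cannot explain the result, because they scale basal respiration and leak together and leave coupling efficiency unchanged. Incomplete oligomycin action would raise apparent leak, and PMA and glucose are common to both groups. Infection can increase oxidase activity, but a steady contribution cancels in the subtraction.

The bacteria also consume oxygen. Each well receives 400,000, and washing leaves those already internalised. Their respiration is largely resistant to rotenone and antimycin A, helped by an alternative NADH dehydrogenase and cytochrome bd. This too would cancel if it stayed constant. However, FCCP carries protons across bacterial membranes as well as mitochondrial ones, and it remains in the well during the final readings. If it stimulates the bacilli, the subtracted baseline will exceed the background present earlier, making both leak and basal respiration read too low.

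An increase of 21 pmol/min would account for the entire leak result. True leak would then be 25, basal respiration 76 and coupling efficiency about 67%, reversing the apparent improvement. Whether this bacterial load can contribute that much is unknown, but three experiments would reproduce such a bias faithfully. The fall in ATP-linked respiration from 75 to 51 is unaffected, since it is measured before FCCP.

Those numbers would therefore not be enough. That judgement is firm, although the artefact itself is only a risk. Before the term is committed, infected and uninfected wells should be run with either FCCP or vehicle as the second injection, on the same plate with identical timing. Work on UCP2 and the translocase should start only if the reduction in leak persists in wells that never received FCCP.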